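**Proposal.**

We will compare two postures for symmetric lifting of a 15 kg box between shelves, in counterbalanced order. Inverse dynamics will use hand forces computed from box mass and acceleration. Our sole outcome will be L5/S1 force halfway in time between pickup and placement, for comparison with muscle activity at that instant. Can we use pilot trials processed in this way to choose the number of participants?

**Review.** Fatigue might seem to favour one posture, but counterbalancing addresses that.

I paused over the assumed hand load, because a wrong fixed input biases whatever is estimated from it. Crystallographers who model manganese as zinc, for instance, get a falsely low occupancy.

Your assumption fails when a shelf shares the weight. In the first and last quarters of handling, spinal peaks can be up to about 25% high and shifted towards pickup or placement. Findings are mixed, so anyone reporting those peaks should check measured hand forces or the maximum pelvis residual.

Your outcome, though, lies in the middle half, where the box is airborne and computed forces are adequate. Go ahead. Take each pilot participant's difference between postures at the midpoint, and use the standard deviation of those differences in a paired power calculation.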